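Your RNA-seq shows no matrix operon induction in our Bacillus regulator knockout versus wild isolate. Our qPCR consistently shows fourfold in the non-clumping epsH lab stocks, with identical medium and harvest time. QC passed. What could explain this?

My best bet is strain background, because the two experiments make different comparisons. Deleting epsH removes the exopolysaccharide, which can itself feed back on matrix expression. Even when both strains share the deletion, it could create or exaggerate the knockout's effect if the mutations interact, though that needs testing for your regulator. Lab strains derived from B. subtilis 168 also carry mutations affecting biofilm regulation. The operon may already be strongly expressed in the wild isolate, leaving little room for induction. High normalised counts in both RNA-seq groups would support that. Also check that your knockout and its comparator share a parent, and that the epsH cassette isn't affecting your qPCR target.

Clumping is the next candidate. It distorts OD600, so the same harvest time may mean a different growth stage, and matrix-expressing cells in aggregates can be lost or lyse poorly. Sequencing QC would miss both. Less likely are a shifting qPCR reference gene, a sample swap, or a suppressor in the knockout.

The quickest test is to run your qPCR on the leftover sequenced RNA, using two reference genes. If it is flat, the difference lies in the strains or sampling. If it shows fourfold, examine read coverage, replicate spread and normalisation. Either way, confirm that knockout reads are absent across the deletion.

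To settle it, grow parent and knockout together with and without epsH, all made from the wild isolate, under your biofilm conditions. Sample at two or three growth stages, and bead-beat the whole pellet, clumps included. Report the effect from the matrix-intact pair. Induction only without epsH points to a genetic interaction, while induction in neither pair points to the lab lineage.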